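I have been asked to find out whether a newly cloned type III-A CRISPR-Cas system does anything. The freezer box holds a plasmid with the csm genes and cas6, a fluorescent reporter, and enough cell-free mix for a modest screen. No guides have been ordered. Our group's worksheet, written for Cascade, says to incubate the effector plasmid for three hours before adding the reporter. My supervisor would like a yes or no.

A quick run from that worksheet could label a working system as dead. The head start that strengthens Cascade repression can wipe out Csm repression. Perhaps Csm cannot keep pace with new transcripts in aging extract, though that idea is untested.

So I will put the effector plasmid at 1 nM and the reporter at 0.5 nM into the mix together, then read straight away for 16 hours at 29°C. I also need several guides complementary to the beginning of the mRNA, since a functional complex may show nothing at a late site. I will avoid target flanks that pair with the crRNA tag. Both design preferences rest on little evidence, which is another reason to order several.

My readout is (targeting − blank)/(nontargeting − blank), with plain mix as the blank, over three independent experiments. A template-strand guide should come out near one.

If nothing drops, I will report "inconclusive" and try other early sites. I would return to the worksheet's timing only after running a working guide on both schedules, each with its own nontargeting control.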